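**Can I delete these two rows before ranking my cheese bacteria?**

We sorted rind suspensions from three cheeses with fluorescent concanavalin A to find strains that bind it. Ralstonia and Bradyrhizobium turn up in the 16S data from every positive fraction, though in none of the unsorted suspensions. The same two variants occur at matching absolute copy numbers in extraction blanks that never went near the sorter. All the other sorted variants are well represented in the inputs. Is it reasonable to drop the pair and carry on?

**Best answer:** Yes, remove both, because your extraction blanks account for their whole signal. Reagent DNA shows up readily in small sorted samples and gets swamped in rich inputs.

Taxa seen only after sorting deserve culture tests when they recur above background, even if they look environmental, since the lectin may have concentrated rare cells. Yours show no such excess.

Score the remainder as positive-event proportion × positive-fraction abundance / input abundance, using relative abundances. Average across cheeses, grow the leaders, and confirm that methyl α-mannoside blocks their staining.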